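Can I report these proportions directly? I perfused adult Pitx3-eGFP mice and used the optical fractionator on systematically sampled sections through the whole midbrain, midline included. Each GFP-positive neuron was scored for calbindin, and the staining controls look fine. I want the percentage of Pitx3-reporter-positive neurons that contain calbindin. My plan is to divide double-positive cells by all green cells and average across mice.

Your cells were counted in fixed sections, where they sat in the animal, so the ordinary calculation is right.

Proportions from this line become unreliable when adult tissue is dissociated and sorted. Labelled neurons with little dopamine transporter can then rise from around a tenth of the population to more than half. Roughly half of those are non-dopaminergic, which also spoils a pool described as dopamine neurons. Your cells never had to survive isolation, and your question concerns all reporter-positive neurons, so every green neuron belongs in the denominator.

For each mouse, estimate each total as N = count × (1/section sampling fraction) × (1/area sampling fraction) × (1/thickness sampling fraction). Divide the double-positive total by the GFP-positive total and multiply by 100. If the sampling fractions were constant within that mouse, they cancel and you can use raw counts.

Plot the individual percentages and give their mean and confidence interval, with mice as replicates. Label the result as the percentage of Pitx3-eGFP-positive neurons containing calbindin, just as you planned.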